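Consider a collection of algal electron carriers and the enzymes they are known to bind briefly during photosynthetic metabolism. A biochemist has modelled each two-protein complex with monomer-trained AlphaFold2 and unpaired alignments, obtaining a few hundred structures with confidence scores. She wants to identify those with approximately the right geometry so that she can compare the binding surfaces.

Wrong models from this procedure usually contain well-folded chains, often barely touching. Folding earns confidence regardless of pose, but cross-interface energy, E = Σ e(i,j), sums only interactions between residues on opposite chains. Sparse contacts thus give values near zero, while roughly native packing gives negative ones, even when interface pLDDT is middling.

Clashes would overwhelm this sum, so first apply FastRelax with backbone and side chains constrained throughout. Then calculate E using InterfaceAnalyzer with REF15, provisionally accepting about −16 Rosetta units or below. Reports are mixed, so check against confidence scores on solved redox complexes.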